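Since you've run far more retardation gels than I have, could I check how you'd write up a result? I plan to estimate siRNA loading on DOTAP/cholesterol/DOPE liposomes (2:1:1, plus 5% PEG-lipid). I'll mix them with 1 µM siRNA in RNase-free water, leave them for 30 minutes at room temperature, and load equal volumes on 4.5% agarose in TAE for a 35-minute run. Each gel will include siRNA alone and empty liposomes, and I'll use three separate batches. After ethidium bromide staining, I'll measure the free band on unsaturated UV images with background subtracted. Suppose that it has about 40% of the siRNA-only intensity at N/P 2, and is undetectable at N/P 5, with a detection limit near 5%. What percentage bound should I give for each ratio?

Your calculation is 100 × (1 − free band/siRNA-only band), so what matters is whether the missing signal really represents siRNA held by the liposomes.

The first alternative I'd consider is that the RNA was degraded or lost to the tube. To mislead you, that would have to remove most of it in half an hour, and do so selectively in the liposome samples. Duplex siRNA is quite stable in RNase-free water at room temperature, and your siRNA-only lane accounts for shared handling losses. Nuclease in the lipid stock is conceivable, but it is a poor explanation across three batches when strong binding to DOTAP is just what you'd expect at these charge ratios. Releasing the band with heparin or detergent would confirm recovery if anyone asked, but I wouldn't hold up the result for it.

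The other point is that complexed siRNA stains poorly with ethidium bromide, so the wells may look fainter than the missing material would suggest. That would matter if you quantified the wells, but you are measuring free RNA that has migrated away from the lipid and stains like your reference. Just make sure that the reference has the same final siRNA concentration as the mixtures. Incomplete binding at N/P 2 is also reasonable, since some of the charge faces the liposome interior and PEG shields the surface.

I'd report about 60% bound at N/P 2, with the spread across your three batches, and more than about 95% bound at N/P 5, avoiding 100% because of your detection limit. You could write, "By gel retardation, approximately 60% of the siRNA was liposome-associated at N/P 2; at N/P 5, no free siRNA was detected (detection limit about 5%), indicating at least about 95% binding." I'd use "bound" or "complexed", since the gel doesn't tell you whether the RNA is encapsulated.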